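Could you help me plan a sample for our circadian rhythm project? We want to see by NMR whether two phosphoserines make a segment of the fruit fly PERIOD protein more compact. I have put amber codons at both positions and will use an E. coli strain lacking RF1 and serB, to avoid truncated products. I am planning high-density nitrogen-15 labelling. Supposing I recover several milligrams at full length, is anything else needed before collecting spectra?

Yes, you need the fraction carrying both phosphates, and I would change the culture too. In RF1-deficient B95(DE3) ΔA ΔfabR ΔserB, high-density labelling gives ample full-length protein that mostly lacks phosphate. Low-density growth at 37°C restores roughly 80–90% phosphorylation or better. The failure is known for a reporter with one amber site, so treat your two-site product's phosphorylation as unknown until measured.

The first thing to try is a small culture in the unlabelled version of a complete labelling medium, such as Celtone. Inoculate it 1:100 from an overnight non-inducing starter and shake at 37°C. Induce with 0.11 mM IPTG at an OD600 around 0.8, then harvest after about 4 hours.

Compare the purified segment with an unphosphorylated control on a Phos-tag gel, and take an intact mass, since a shifted band alone does not establish two phosphates. You are looking for nearly all the protein to shift, with the main species 160 Da heavier than the all-serine form. Order the labelled medium once you have that result, and grow the NMR batch identically.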